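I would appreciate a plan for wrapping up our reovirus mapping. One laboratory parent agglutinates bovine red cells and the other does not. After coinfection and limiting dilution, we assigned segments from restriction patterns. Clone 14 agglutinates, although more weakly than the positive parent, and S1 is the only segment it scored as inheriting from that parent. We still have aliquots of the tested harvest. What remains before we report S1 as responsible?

Stocks like clone 14 grow from however many particles landed in a well, and their genotypes are inferred from a few cut sites. A sizeable second population or a new mutation can pass unnoticed, and either might affect agglutination.

Thaw the tested harvest and sequence every segment beside both parents. Look in the traces for both alleles at multiple distinguishing positions, and record novel substitutions. Then re-plaque it and measure genotype and agglutination in several subclones. Report S1 once the trait follows it in these and in verified independent and reciprocal reassortants.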